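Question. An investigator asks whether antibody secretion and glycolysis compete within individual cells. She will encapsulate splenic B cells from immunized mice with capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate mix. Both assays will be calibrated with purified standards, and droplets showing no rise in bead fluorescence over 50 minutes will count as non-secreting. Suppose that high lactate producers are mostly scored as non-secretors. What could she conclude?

Model answer. She could not yet infer competition. Both measurements come from one compartment, and their independence is assumed from standards containing nothing alive. If a cell's activity, combined with one assay, disables the other, a relationship can appear between the readouts that does not exist between the traits.

Here, live B cells exposed to the lactate mix can destroy Alexa Fluor 647 fluorescence throughout the droplet. The cause is probably oxidation, and the affected cells tend to release more lactate. Their beads may fail to brighten despite capturing IgG, producing just the supposed pattern. Deleting them would not settle the matter, since it removes many of the cells in question.

She should run the same preparation with and without mix, imaging every ten minutes. Before assigning secretion, she should calculate whole-droplet loss as 100 × (first intensity − lowest subsequent intensity) / first intensity, flagging values above the median plus three standard deviations of occupied, mix-free droplets. Flagged cells have unmeasurable IgG and must not count as negative. She should report their frequency, estimate selection bias against the mix-free run, and restrict any claim about the lactate–IgG relationship to cells whose dye remained stable.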